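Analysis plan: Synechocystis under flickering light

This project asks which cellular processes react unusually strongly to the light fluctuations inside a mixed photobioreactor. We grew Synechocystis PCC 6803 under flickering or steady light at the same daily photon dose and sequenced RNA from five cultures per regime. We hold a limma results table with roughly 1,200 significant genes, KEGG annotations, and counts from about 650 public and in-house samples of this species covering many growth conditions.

The customary first move would be enrichment on log2 fold change (LFC). However, LFC partly reflects transcriptional plasticity (TP), a gene's general variability across conditions. Habitually responsive stress genes would lead, and exceptional shifts in constrained metabolism could go unseen. Statistics based on replicate noise do not model this range, so we will regress it out before ranking.

**Estimating TP from the reference samples**

1. We will exclude genes under 150 bp, normalize by trimmed mean of M-values, and compute reads per kilobase per million (RPKM).
2. We will discard genes unexpressed in over 1% of samples or in the bottom 1% of Shannon diversity across samples, and samples with over 5% of genes unexpressed.
3. We will compute each gene's mean and standard deviation (SD) of log2(RPKM + 1), then fit SD against mean by LOESS (span 0.7, degree 1). TP equals the residual plus the average fitted SD.

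**Adjusting the light contrast**

4. We will retain genes with a TP value and adjusted P < 0.05. If their Spearman correlation between TP and |LFC| is not positive, or too few remain for stable fits, we will forgo adjustment.
5. We will fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for induced and repressed genes.
6. Each score will be sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value.
7. We will run preranked enrichment on descending scores and on the same genes' LFC, labeling pathways gained, lost, or consistent at adjusted P < 0.1.

**Checking and reporting**

Absolute scores should be nearly uncorrelated with TP, or we will revisit the span. Known regulons should score more uniformly, with gained pathways tending toward low TP and lost ones toward high TP. Lost pathways may still respond within their usual range. Because pathway-level validation is limited and superiority to Wald ranking is untested, we will also report a Wald ranking and confirm new hits independently.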